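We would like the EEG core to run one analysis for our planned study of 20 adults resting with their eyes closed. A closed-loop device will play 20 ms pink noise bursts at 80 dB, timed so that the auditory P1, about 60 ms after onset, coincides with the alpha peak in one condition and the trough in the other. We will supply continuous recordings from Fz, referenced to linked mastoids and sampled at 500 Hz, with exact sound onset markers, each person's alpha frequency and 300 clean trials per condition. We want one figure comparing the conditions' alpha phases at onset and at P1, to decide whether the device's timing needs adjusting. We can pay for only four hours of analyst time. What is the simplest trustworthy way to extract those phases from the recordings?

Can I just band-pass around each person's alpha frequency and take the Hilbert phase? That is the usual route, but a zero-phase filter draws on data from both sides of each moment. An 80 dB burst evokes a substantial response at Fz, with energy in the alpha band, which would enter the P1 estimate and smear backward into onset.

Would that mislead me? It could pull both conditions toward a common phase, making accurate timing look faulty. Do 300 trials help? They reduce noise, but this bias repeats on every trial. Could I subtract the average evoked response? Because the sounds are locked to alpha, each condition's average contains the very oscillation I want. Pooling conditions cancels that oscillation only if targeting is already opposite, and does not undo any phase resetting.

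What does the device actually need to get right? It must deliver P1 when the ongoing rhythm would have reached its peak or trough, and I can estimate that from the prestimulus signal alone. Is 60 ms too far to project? That depends on where the estimate is anchored, and a fitted sinusoid is most accurate at the middle of its window. With a 200 ms window ending at onset, I am really projecting 100 + 60 = 160 ms. An assumed frequency error of 0.5 Hz then costs 0.5 × 0.160 × 360, or about 29 degrees. That would rotate both conditions alike and preserve their separation, but it could imitate a small timing offset.

I would therefore take the unfiltered 200 ms before each marker and fit a sine and cosine at that person's alpha frequency, plus an offset and slope. Read the phase at onset, then add 360 × frequency × 0.060 degrees. Plot each participant's circular mean by condition in two polar panels, labeled onset and predicted at P1, with the targets marked.

A well-timed device should give roughly opposite clusters near those targets. My one precaution is to test the same projection on sound-free stretches, and adjust the device only for offsets clearly larger than the bias found there. I am fairly confident that this fits four hours and will expose substantial mistiming.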